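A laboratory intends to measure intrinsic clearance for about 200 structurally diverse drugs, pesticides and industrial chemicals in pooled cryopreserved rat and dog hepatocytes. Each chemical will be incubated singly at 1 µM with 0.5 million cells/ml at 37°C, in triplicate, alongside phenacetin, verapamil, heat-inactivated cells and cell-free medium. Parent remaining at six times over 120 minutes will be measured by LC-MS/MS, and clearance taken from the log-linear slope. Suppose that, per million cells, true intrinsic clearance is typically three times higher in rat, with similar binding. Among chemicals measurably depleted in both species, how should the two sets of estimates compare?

Under first-order conditions, the depletion rate constant equals intrinsic clearance multiplied by cell density and the unbound fraction. Cell density is identical here and binding is similar, so the ratio of rat to dog slopes should follow the ratio of true clearances.

This would fail if 1 µM saturated the enzymes for much of the set. The measured clearance is lowered by a factor of about Km/(Km + S), where S is the unbound concentration. Most xenobiotic Km values lie between several and hundreds of micromolar, and binding and depletion keep S below 1 µM. A Km of 10 µM would give at most about a 9% underestimate. A few high-affinity substrates will be affected more, but that bias points the same way in both species and partly cancels in the ratio. Shifting the typical ratio would require widespread submicromolar Km values predominantly in one species, which is implausible for so diverse a set.

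Restricting the comparison to chemicals measurable in both species omits the slowest and fastest cases and may trim extreme ratios. Individual chemicals will also scatter because the species have different enzymes, and some will be cleared faster by dog cells.

Overall, rat estimates should typically be about three times the dog estimates per million cells, with half-lives about a third as long. On a log-log plot of rat against dog, the points should centre roughly 0.5 log units above the identity line.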